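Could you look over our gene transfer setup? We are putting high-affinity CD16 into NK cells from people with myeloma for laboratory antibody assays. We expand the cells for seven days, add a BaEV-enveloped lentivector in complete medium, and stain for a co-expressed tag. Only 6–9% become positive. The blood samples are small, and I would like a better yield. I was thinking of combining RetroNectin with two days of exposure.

I would use a single day in medium thickened with methylcellulose. Raising viscosity from the usual 0.8 cP to 3 cP can improve NK transduction around fivefold. RetroNectin does less, and neither it nor a second day improves on thickening.

1. Keep BaEV. The gain seems to depend on the cells carrying the envelope's receptor, so VSV-G would benefit little.
2. Dilute 3% methylcellulose (about 56 kDa, in basal medium) across 0.1–0.8%. Measure capillary flow times at 37°C and calculate cP = 0.69 × sample time / water time. Interpolate log viscosity to locate 3 cP, and avoid overshooting.
3. Assemble 200 µL wells at that final concentration, each including 100,000 cells, vector and IL-2 at 100 U/mL.
4. After 24 hours, wash in warm medium and continue culture.
5. About nine days later, count viable tagged cells and test killing.

Cell health should hold, but experience covers few donors and patient cells may differ. Keep an unthickened well for each patient. If it does equally well, check final viscosity and BaEV receptor expression.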